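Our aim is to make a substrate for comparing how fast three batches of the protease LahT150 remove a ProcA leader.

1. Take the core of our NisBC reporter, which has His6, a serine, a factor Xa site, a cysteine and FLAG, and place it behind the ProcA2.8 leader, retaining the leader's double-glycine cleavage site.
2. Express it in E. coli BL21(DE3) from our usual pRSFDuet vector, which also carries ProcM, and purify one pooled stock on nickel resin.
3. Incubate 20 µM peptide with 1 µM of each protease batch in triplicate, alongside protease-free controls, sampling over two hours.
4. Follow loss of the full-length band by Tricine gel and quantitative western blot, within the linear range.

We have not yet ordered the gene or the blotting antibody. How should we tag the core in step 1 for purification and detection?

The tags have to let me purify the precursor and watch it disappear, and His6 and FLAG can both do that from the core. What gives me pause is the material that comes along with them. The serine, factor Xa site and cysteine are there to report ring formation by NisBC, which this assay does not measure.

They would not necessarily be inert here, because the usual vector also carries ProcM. I cannot assume that it will modify a tagged core built for another enzyme, but does the answer matter here? It would if I were measuring factor Xa resistance, or comparing separate peptide preparations that might be modified to different extents. I am measuring leader removal from one pooled stock. LahT150 recognizes the end of the leader, which is retained, and it does not need a ring in the core. Whether ProcM modifies all, some or none of the peptide, the three batches receive the same substrate, so the comparison holds.

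The readout is also indifferent to the ring. Dehydration changes the mass by only 18 Da, whereas losing the long leader moves the tagged material well away from the full-length band. Neither tag contains a residue that ProcM acts on, and the protease-free controls cover spontaneous loss.

I would order the core as written and express it from the usual vector, using His6 for nickel purification and FLAG for detection, with an anti-FLAG antibody that recognizes the tag at the C terminus.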